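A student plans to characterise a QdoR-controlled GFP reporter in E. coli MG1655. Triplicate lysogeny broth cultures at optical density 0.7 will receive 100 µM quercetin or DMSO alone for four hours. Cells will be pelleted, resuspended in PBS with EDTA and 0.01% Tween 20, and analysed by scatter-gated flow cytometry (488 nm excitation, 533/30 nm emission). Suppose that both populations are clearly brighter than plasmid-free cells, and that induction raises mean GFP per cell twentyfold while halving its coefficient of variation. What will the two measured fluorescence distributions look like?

Between translation and the histogram, GFP has to mature, stay inside the cell and be detected above background. Four hours in aerated culture is ample for a typical fast-maturing GFP, so little should remain dark. Pelleting removes the yellow medium, and brief exposure to EDTA and 0.01% Tween may loosen the outer membrane but should not release a cytoplasmic protein. GFP is also stable enough that removing the inducer won't erase the signal during normal handling.

Some quercetin could travel with the cells, and when bound to protein it can fluoresce in this channel. If uptake varied between cells, it would add spread independently of QdoR. To matter, however, it would have to rival a GFP signal twenty times higher than one already clearly above background. That is unlikely after resuspension, and absorption of light across a single bacterium is negligible. Plasmid-free cells given quercetin would confirm this cheaply.

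At the detector, autofluorescence and counting noise contribute proportionally more to the dim sample. If uninduced cells read five times background, for example, a true twentyfold increase appears as about sixteenfold before subtraction. Background can dilute the uninduced coefficient of variation, while detector noise inflates both values somewhat. With both populations well resolved, these effects should alter the exact ratios without reversing the comparison.

You should therefore see two well-separated distributions, with the induced one shifted right by up to about 1.3 decades and visibly narrower on the usual logarithmic axis. Its measured coefficient of variation should be roughly half that of the DMSO control. On a linear axis, the same induced population will look much broader, because twenty times the mean with half the coefficient of variation gives ten times the standard deviation. Both views describe brighter cells that are more uniform relative to their mean.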